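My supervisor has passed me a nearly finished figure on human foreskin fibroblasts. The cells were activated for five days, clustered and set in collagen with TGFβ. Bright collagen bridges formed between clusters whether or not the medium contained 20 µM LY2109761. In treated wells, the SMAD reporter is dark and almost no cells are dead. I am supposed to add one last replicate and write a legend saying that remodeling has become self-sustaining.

Ordinarily I would repeat that dose and trust the reporter and viability, but neither detects remodeling caused by the drug. This inhibitor can suppress bridges near 2 µM and induce them through MEK–ERK at 20 µM.

Instead, I will measure bridges across threefold dilutions from 20 to 0.25 µM, with and without TGFβ, holding DMSO constant. I need the series because the turning point is uncertain. If low doses suppress bridging and 20 µM alone raises it above vehicle, our figure shows a drug effect. The legend can wait until I know.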